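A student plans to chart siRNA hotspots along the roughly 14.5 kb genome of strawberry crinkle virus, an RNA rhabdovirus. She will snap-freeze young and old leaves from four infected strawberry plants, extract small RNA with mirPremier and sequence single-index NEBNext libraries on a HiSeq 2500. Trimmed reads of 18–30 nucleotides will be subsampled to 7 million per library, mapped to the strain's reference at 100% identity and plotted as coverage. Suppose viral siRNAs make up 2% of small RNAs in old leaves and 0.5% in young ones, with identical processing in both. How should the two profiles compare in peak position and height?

The peaks should fall in essentially the same positions, averaging about four times higher in old leaves. Equal subsampling gives roughly 140,000 viral reads from old leaves and 35,000 from young ones, enough to locate strong hotspots in both. Position depends on viral sequence, Dicer processing and ligation preferences, which the samples largely share.

Could plant RNAs or contaminants create false peaks? The two viral strands offer about 29,000 of four trillion possible 21-mers, and even at 18 nucleotides, chance would give only a few exact matches per library. That is negligible here. Scaled to total viral reads, the profiles should nearly overlap, with minor peaks noisier in young leaves.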